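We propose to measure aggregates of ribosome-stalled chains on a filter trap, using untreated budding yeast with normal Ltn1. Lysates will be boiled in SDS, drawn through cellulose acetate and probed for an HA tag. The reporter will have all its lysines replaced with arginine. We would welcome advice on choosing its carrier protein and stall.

Loosely associated protein sticking to the filter is the usual worry, but boiling in SDS should disperse it. My concern is the wholesale substitution, because residues often serve several purposes at once. In TDP43, replacing the aromatics to prevent droplets also removes tryptophans that separately support splicing.

Your edit could cost the carrier its abundance along with its ubiquitin sites, and an empty filter would then understate aggregation. Lysine-free GFP accumulates poorly, possibly because it misfolds. Stalled at rare arginine codons, it gains Rqc2's alanine-threonine tails but shows no aggregates on blots of plain extracts. I suspect that a filter would fare little better.

Use the Protein A ZZ domain, which tolerates lysine removal, stalled on mRNA cleaved by a hammerhead ribozyme. Check that stop-codon versions with and without lysines are similarly abundant. Then confirm the aggregate smear by western blot, and test the same lysate on your filter.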